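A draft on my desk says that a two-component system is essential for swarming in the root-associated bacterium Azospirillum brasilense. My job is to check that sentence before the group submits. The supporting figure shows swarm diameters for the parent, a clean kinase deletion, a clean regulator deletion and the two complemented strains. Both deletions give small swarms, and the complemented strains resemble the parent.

Small swarms in both mutants can come about in two ways. The cells may need the pathway, or breaking up the pair may leave a protein that interferes with movement, perhaps through misdirected phosphorylation. Adding back the deleted gene cures both problems, and clean construction prevents neither. This figure would look the same in either case.

I will ask for a mutant with both genes removed, unmarked and in frame, plus a version with the pair restored at near-native levels. We should plate these together with the existing strains, using matched empty-vector controls.

Should the double swarm badly and recover with both genes, we can say that normal swarming needs the system. Should it match the parent closely enough that the confidence interval rules out an important defect, our conclusion reverses for these conditions. I would then reintroduce each gene alone to see whether poor swarming returns.

I do not know how common that outcome is. Meanwhile, I am changing the sentence to "Deleting either gene impairs swarming."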